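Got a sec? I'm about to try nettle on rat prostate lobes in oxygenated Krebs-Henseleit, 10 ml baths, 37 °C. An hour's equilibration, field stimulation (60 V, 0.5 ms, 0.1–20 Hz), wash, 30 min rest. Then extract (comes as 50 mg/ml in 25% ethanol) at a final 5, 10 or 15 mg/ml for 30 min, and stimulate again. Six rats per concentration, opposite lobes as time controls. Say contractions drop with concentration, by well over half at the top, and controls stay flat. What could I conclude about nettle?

Consider what the lobe experiences when the extract arrives. Reaching 5, 10 or 15 mg/ml from a 50 mg/ml stock means that 1, 2 or 3 ml of each final 10 ml is stock. The tissue therefore moves from ordinary Krebs into 2.5, 5 or 7.5% ethanol, roughly 0.4, 0.9 or 1.3 M. Ethanol begins to affect ion channels and transmission at tens to hundreds of millimolar, so these concentrations are easily enough to matter.

Within minutes, ethanol permeates the nerve terminals and muscle, disturbing excitability, calcium entry and contraction. It remains there for the full half hour, since bubbling is unlikely to remove most of it. When stimulation resumes, the preparation is probably heavily depressed, and perhaps injured at the top concentration. Solvent alone could plausibly remove more than half the response, and its concentration rises exactly in step with the nettle.

The same addition also dilutes the Krebs by 10, 20 or 30%, unless the salts are made up. Calcium, sodium, bicarbonate and glucose all fall. Because transmitter release depends steeply on calcium, this could appreciably weaken contractions too. Ethanol crosses membranes freely and cannot replace the lost salt osmotically, so the cells also tend to swell. Meanwhile, the opposite lobe sits in normal Krebs, and its steady responses exclude only ageing and fatigue.

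Nothing could yet be concluded about nettle itself. The result would show that the mixture inhibits contractions, with ethanol and buffer dilution the likeliest explanation for much or all of the fall. Before starting, the ethanol should be removed by evaporation or freeze-drying and the residue redissolved in Krebs, with pH and osmolality checked and a similarly processed blank on the opposite lobe. If the stock must be used, that lobe needs the identical volume of 25% ethanol, although strong solvent inhibition may leave little to measure. Inhibition beyond the matched vehicle, ideally reversing on washout, would support an effect of nettle.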